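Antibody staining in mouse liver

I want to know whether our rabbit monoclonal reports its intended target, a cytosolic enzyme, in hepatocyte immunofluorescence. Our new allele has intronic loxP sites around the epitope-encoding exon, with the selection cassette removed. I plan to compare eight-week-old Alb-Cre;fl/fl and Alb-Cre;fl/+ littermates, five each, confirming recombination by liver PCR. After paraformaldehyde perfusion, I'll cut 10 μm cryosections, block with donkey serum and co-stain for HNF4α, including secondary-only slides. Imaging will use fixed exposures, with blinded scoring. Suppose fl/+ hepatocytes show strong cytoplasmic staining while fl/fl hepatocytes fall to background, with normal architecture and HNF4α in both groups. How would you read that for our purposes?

The comparison depends first on whether the enzyme has had time to disappear. Alb-Cre becomes active around birth or somewhat earlier, and hepatocyte recombination is usually close to complete by six weeks. Many cytosolic enzymes have half-lives of roughly hours to several days. With a three-day half-life, even a cell that recombined only two weeks before collection would retain about 4% of its protein. Slow deletion or turnover would in any case leave residual staining, so neither explains a fall to background.

Liver PCR will probably retain an unrecombined band, because roughly a third or more of liver cells are not hepatocytes. That would not contradict the imaging, where HNF4α identifies the relevant cells. The heterozygous controls may contain only about half the normal amount of enzyme, but their strong signal shows that this is ample. Removing the selection cassette also makes unintended suppression by the floxed allele unlikely.

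Staining could instead vanish because the tissue is damaged or has changed identity. However, both groups carry Cre, and their normal architecture and HNF4α argue against gross injury, dedifferentiation or failed fixation. Liver autofluorescence can be substantial, but the secondary-only slides measure it, and fixed exposures show the control signal standing well above it. A truncated product could not confuse the result, since the deleted exon encodes the epitope.

The remaining possibility is that the antibody binds another protein whose abundance depends on the enzyme. That protein would have to disappear almost entirely from otherwise normal-looking hepatocytes, which is much less plausible than loss of the intended epitope.

The result would be strong evidence that the antibody reports its intended target in mouse hepatocytes under these fixation and staining conditions. The risk that cross-reactivity explains the signal is low, and the experiment can go ahead as planned with high confidence.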